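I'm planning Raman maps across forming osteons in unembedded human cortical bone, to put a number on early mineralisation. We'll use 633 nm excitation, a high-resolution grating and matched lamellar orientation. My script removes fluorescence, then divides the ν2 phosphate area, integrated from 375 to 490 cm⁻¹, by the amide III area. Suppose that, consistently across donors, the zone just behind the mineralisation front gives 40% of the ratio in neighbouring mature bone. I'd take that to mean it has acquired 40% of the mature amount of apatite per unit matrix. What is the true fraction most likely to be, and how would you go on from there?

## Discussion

For 40% of the ratio to mean 40% of the apatite, the ratio must be proportional to mineral and reach zero without it. Unembedded tissue rules out resin bands, and matched lamellae with this band pair make orientation a small concern. Amide III may change somewhat as matrix matures, but I would not expect that to dominate.

What else ends up in the numerator? The script removes smooth fluorescence and then counts everything between 375 and 490 cm⁻¹ as phosphate. That is a wide window around a fairly weak band, and collagen has weak skeletal vibrations in this region too. These are real Raman features, so they can survive baseline removal, and a finer grating cannot exclude them from an integral. Divided by amide III, they give a roughly constant positive offset, which matters most where mineral is scarce. It would also reproduce nicely across donors.

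If that offset is a fraction b of the mature ratio, the true fraction is 0.40 minus b, divided by one minus b. Purely for illustration, an offset of 0.1 gives 33%, and 0.2 gives 25%. Any poorly ordered, nonapatitic phosphate near the front would also fall in the window, pushing the apatite fraction lower still.

So I expect the true fraction to be below 40%, possibly well below. I am fairly sure of the direction, but cannot fix the size from this ratio alone. I would measure unmineralised osteoid in the same maps, identified by the absence of the strong phosphate peak near 960 cm⁻¹, and process it identically. I would then subtract its ratio from both the young and mature values before dividing, and report the result as relative phosphate mineral per unit matrix.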